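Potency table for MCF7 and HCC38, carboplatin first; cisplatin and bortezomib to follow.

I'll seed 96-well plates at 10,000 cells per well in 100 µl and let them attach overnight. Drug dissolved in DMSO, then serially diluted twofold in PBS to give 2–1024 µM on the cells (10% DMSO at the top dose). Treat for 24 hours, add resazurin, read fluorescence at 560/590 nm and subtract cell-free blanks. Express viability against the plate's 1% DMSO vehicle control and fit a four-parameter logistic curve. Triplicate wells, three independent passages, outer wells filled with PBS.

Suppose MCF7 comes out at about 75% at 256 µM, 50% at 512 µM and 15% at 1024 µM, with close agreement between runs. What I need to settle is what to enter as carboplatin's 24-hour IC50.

DMSO is diluted along with the drug, so 256, 512 and 1024 µM carry 2.5%, 5% and 10%, against only 1% in the control. Over 24 hours, 5% DMSO can substantially lower MCF7 resazurin signal, and 10% is strongly toxic. Solvent alone could therefore produce much of this curve, including its midpoint. Close agreement between runs would only show that the bias repeats.

I need to rerun with carboplatin freshly dissolved in water, equal vehicle in every well, and a DMSO-only series to size the artefact. I should not enter 512 µM. The entry for now is "not determined, confounded by DMSO", and the true IC50 is probably higher.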